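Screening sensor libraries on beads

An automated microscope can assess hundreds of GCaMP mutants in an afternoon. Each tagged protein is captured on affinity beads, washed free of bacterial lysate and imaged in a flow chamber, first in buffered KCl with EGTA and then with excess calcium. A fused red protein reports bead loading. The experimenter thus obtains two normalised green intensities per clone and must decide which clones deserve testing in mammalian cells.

Keeping only the largest intensity ratios can eliminate the best sensor. Washing removes magnesium, which the protein will meet again in cytosol at roughly 0.5–1 mM. By binding calmodulin, millimolar Mg²⁺ can make the calcium-free state several times brighter while leaving the saturated state unaffected. Clones one residue apart can differ greatly in this response, and normalising for loading cannot correct it.

The screen therefore needs four perfusions at cytosolic pH: zero and saturating calcium, each with and without 1 mM free Mg²⁺, calculated allowing for EGTA binding. Rank clones by saturated over calcium-free intensity with magnesium present. Also calculate M, the calcium-free intensity with magnesium divided by that without. If only the baseline moves, a clone with an M of 3 retains just a third of its apparent fold change.

Discard clones only after this comparison. For the leaders, check the order across 0.5–2 mM Mg²⁺, measure affinity with magnesium and inspect saturated brightness. The effect is documented for only a few related sensors, so finish by comparing candidates in the intended cells.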